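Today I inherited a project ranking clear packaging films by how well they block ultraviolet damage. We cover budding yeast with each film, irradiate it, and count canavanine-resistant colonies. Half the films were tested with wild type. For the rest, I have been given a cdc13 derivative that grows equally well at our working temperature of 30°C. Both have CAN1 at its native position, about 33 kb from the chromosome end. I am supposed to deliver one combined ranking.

I cannot treat these testers as interchangeable just because they grow alike. Partial uncapping can leave a few cells with single-stranded DNA stretching over 70 kb, and ultraviolet lesions there have no complementary strand for excision repair. Good films could look bad merely because of the strain.

Even unirradiated, I should anticipate something like sevenfold more mutation at native CAN1, fourfold at 50 kb, and no excess by about 90 kb. Those are loose guides from one allele and arm. Subtracting background will not rescue the ranking, since the response to light changes too.

I will therefore finish the films in wild type, with uncovered and unirradiated controls in every batch.

If we must use the derivative, I will delete native CAN1, reinsert it well beyond 90 kb, and do the same in wild type. I will grow twelve cultures of each at 30°C, keeping stocks and selection plates at 23°C. Then I will solve μ = f/ln(Nμ) from mutant frequency f and final cell number N, and compare median rates with 95% confidence intervals. Once baselines and ultraviolet responses agree, I will rerun some earlier films to connect the two sets.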